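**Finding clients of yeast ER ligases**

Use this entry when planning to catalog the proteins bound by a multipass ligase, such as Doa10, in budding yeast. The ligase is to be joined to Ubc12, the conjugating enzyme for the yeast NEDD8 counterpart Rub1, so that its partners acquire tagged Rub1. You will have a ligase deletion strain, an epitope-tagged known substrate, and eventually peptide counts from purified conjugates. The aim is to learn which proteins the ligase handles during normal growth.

1. **Build short, RING-free cytosolic fusions as well as the full RING deletion.** The long version alone may yield little. For mammalian AMFR, it is expressed but labels poorly, while fusions of the cytosolic CUE or CUE+G2BR regions modify even a membrane-anchored substrate.
2. **Express every design in parallel in the deletion strain with tagged Rub1.** The AMFR pattern has no known cause and isn't established in yeast, for ligases without CUE, or for clients recognized inside the bilayer. Either length could prove better.
3. **Include controls.** Unfused ligase sets the baseline. Unfused Ubc12 and a binding-defective fusion show how much tagging occurs without binding.
4. **Blot for the fusion, total Rub1 conjugates and modification of the known substrate.** Expression doesn't demonstrate activity, and a stronger smear alone may be background or come from a fragment lacking that substrate's binding site.
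5. **Commit to proteomics only where total tagging rises and the substrate is modified.** Hit numbers cannot establish specificity afterward. Take two passing constructs if you have them, and redesign if you have none.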